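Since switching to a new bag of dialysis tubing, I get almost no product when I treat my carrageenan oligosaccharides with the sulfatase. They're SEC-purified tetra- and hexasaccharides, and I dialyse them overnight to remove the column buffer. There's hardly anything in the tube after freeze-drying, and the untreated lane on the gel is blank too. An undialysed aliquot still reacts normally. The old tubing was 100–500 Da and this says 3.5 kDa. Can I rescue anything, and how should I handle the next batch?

Your oligosaccharides almost certainly passed through the tubing. At roughly 0.8 to 1.7 kDa, depending on sulfation, they are well below 3.5 kDa, and the undialysed aliquot shows that the sulfatase is fine.

If you kept the dialysis water, especially the first change, concentrate it by rotary evaporation below 40 °C or freeze-drying, then desalt. For large volumes, capture the sugars on a Q anion exchanger and elute with ammonium bicarbonate, stepping up to about 2 M. If the water is gone, so is that material, but check your SEC side fractions.

For the next batch:

1. Preferably, run the SEC in 50 to 100 mM ammonium bicarbonate and skip dialysis. Freeze-dry, redissolve in water and repeat two or three times to remove the buffer.
2. If you need a nonvolatile buffer, return to 100–500 Da tubing or desalt on Sephadex G-10. Avoid standard PD-10 columns, whose G-25 resin separates such small sugars poorly from salt.
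3. Test a small portion first, and keep all dialysis water or column fractions until a gel confirms recovery. Keep the sugars near neutral pH, because carrageenan is acid-labile.

Since the undialysed material reacts normally, you can also use it directly for now, provided the column buffer suits your downstream analysis.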